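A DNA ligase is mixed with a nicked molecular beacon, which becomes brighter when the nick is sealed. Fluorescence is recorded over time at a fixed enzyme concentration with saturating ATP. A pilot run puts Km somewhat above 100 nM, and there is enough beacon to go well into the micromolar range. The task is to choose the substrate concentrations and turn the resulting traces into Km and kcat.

Let a and b be the calibration slopes of nicked and fully sealed beacon. With starting substrate S and product P, fluorescence above background is F = a(S − P) + bP. Therefore v = (dF/dt)/(b − a).

This assumes that brightness follows sealing promptly. Concentrated beacon can respond late, so the initial slope gives only g × v, where g drops below one as S rises. Fitting those points should depress both Vmax and Km, or suggest a false Ki. Static standards cannot be assumed to correct a delay.

The series must therefore stay where g is one, even if that reaches only twice Km. Use eight concentrations across about 10–225 nM in triplicate. The ceiling may lie near 300 nM, but evidence is thin, so inspect extra wells at 300, 600 and 1,200 nM for lags or falling rates. Accept inhibition only if product amounts also fall on a urea gel with end-labelled, quencher-free substrate.

Fit valid points to v = Vmax·S/(Km + S), and take kcat = Vmax/[E]. At S = 2Km, v is two-thirds of Vmax, so report kcat as extrapolated.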